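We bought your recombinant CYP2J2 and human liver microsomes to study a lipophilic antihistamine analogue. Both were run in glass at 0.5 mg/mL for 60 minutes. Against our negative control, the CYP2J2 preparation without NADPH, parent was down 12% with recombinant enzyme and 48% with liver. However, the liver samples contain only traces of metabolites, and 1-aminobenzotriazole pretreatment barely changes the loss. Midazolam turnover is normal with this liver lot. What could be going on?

My best bet is that much of the 48%, possibly all, comes from using the CYP2J2 control for liver. Non-metabolic loss of a lipophilic compound can differ by tens of percentage points between preparations, even in glass at equal protein, possibly through adsorption. Normal midazolam turnover shows the lot is active, while scant metabolites and little aminobenzotriazole effect argue against P450 clearance. For now, report only parent recovered, with the fraction metabolised by liver undetermined.

Run both preparations with and without NADPH at 0 and 60 minutes, alongside a microsome-free blank, heat-inactivated liver microsomes and parent spiked into extracted blanks of both preparations. The possibilities, likeliest first, are:

1. Poor recovery gives less parent at time zero than you added, or loss even with heated microsomes. Quench the whole incubation in its vial with three to four volumes of acetonitrile containing internal standard, vortex well and re-extract the pellet. This also helps recover compound from glass, which adsorbs lipophilic amines.
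2. Ion suppression, if you use LC-MS, gives a low signal in the spiked liver extract. Use matrix-matched standards and separate parent from phospholipids.
3. Non-P450 metabolism gives progressive loss that heating abolishes. NADPH independence suggests hydrolysis if you have an ester or amide, while dependence suggests FMO or an aminobenzotriazole-resistant P450. Look for products by full-scan MS.

Within each preparation, calculate percent NADPH-dependent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent, and call it unresolved if it falls within replicate scatter. If recovery stays poor, try 0.1 to 0.2 mg/mL protein, rechecking the controls, and follow metabolite formation while it is linear. That would also test the marginal 12% with CYP2J2, which does have the right control.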